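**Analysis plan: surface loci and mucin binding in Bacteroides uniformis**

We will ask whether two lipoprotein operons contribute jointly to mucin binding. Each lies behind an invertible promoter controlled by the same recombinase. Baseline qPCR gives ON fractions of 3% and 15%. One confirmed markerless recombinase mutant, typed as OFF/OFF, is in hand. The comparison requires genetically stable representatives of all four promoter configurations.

**Strain recovery.** Further deletions would largely reproduce OFF/OFF. Under independence, ON/ON has a frequency of 0.45%, demanding nearly 670 independent mutants for 95% recovery. We will therefore complement the existing mutant with a replicating recombinase plasmid, which may remove the skew, and then cure it to fix new configurations.

**Decision point.** Because this effect is documented for only one recombinase, curing will begin only after PCR, with parental and wild-type controls, shows ample amounts of each orientation. Otherwise, we will prolong passage or modify expression.

**Sampling.** Three cultures will be passaged without antibiotic. Thirty sensitive clones will be typed initially, and the total revised using n = ln(0.05)/ln(1 − p), where p is the rarest configuration's estimated frequency. Unrecovered configurations will be made by allelic exchange.

**Inclusion.** Restreaked isolates must lack plasmid and intact recombinase by PCR and retain single orientations after passage.

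**Interpretation.** Binding will be compared across several independent isolates per configuration, alongside switch sequences, both transcript levels and settling, since repeat number, interactions between loci and aggregation could each affect the result.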